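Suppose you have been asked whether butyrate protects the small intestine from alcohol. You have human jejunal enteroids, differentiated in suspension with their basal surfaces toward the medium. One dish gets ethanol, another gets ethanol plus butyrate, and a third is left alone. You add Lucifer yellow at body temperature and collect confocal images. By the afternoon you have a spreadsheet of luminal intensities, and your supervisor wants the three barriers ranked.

If you rank the darkest as best, you may get the order backward. These cells can actively deliver the dye to the lumen, most likely using the apical transporter BCRP. A tight enteroid brightens, while a damaged one lets the dye escape. That picture rests on little evidence, and findings elsewhere are mixed, so first see whether your untreated lumens outshine the bath.

If they do, rank by retention. Fill the lumens using 100 micromolar dye at 37 degrees until the signal levels off, usually around half an hour. Keep calcium in the medium and revisit some forty enteroids per dish over ninety minutes. Call the lumen-to-bath ratio R, and plot R(t)/R(0), starting the clock after loading.

Finish with thirty minutes of EDTA, enough to exceed the calcium and magnesium. A sharp fall confirms that junctions were holding the dye. Pass those that load, hold and release, drawing your line between untreated and EDTA values, and leave unfilled lumens unclassified. Since butyrate might change transport, also load a parallel dish with the BCRP blocker Ko143.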